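A tool built to remove one function often takes a second with it, making the first seem more important than it is.

A mutation used to detach the gene regulator YAP from its partner TEAD also weakens association with another partner, SRF. In mammary cells, responses then disappear and appear to require TEAD, although depleting TEAD itself increases them.

Similarly, paired substitutions in the protein TKS5 abolish both its lipid binding and its recruitment to vesicles. Removing lipid binding alone does little, because recruitment depends mainly on a protein association that the pair also destroys. Users of our optogenetics rigs face a comparable problem of attribution.

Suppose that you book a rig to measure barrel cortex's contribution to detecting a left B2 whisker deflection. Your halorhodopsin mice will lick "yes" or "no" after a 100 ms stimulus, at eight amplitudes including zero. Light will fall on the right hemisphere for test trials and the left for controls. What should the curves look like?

Like those mutations, the light may have two effects. It removes whisker evidence, and probably also unbalances competing circuits downstream. The directions are particular to this task: right silencing can reduce "yes" answers while left silencing increases them, even on blanks. Your curves may thus separate widely with little sensory loss. Even against laser-off trials, the contralateral threshold shift can be several times the bilateral one.

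Because experience differs between laboratories, we ask you to test whether the ipsilateral side is neutral. A reasonable, untested allocation is 12% of trials each for contralateral, ipsilateral and bilateral silencing, 10% with light off the brain, and 54% without laser. Keep light per site constant. Confirm that bias and false alarms return to laser-off levels bilaterally, and only then quote the bilateral slope loss as the sensory contribution.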